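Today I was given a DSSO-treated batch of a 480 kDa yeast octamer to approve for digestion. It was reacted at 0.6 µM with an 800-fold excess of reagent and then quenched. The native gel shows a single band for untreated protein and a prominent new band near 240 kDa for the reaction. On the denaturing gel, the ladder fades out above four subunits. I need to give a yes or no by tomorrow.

A quick rejection could throw away intact octamer, since DSSO-treated complexes sometimes split only during native electrophoresis. Nor does the short ladder prove a poor reaction, because the tetramers might touch through a small or lysine-free patch. I cannot tell from these gels, so I will run both samples over a size-exclusion column that resolves 240, 480 and 960 kDa, using physiological buffer and similar concentrations. Well-resolved treated protein eluting at the control position gets digested. My answer is no only if I recover too little of it.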